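You might think that a step meant to destroy leftover DNA primers could only clean a sample. But cool a reaction containing the polymerase Dpo4 for that digestion, and the primers pair up. The polymerase, still working, extends them into duplexes that resist digestion. You have to remove it first. An incubation gives time to every active component, invited or not.

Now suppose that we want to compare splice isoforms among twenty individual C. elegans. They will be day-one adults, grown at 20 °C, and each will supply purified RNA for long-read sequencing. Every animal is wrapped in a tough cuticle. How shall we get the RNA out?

Notice the barrier, because it tempts us to soak the sample, and a soak lets other reactions run. With warm detergent and proteinase K, the protease is our invited enzyme. The uninvited ones are probably the worm's nucleases. We would get broken transcripts and lose the connections between distant exons.

Here we can't remove the culprit beforehand, so we skip the wait. Digestion degrades worm RNA while leaving the yield normal, even if you shear and column-purify afterwards. Milling undigested worms gives you a similar amount, essentially intact. So put each animal in 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol, add a steel bead, mill at once and purify on silica. Try two 2-minute runs at 20–30 Hz, and check integrity first on pools of about 30, since one worm gives too little to judge.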